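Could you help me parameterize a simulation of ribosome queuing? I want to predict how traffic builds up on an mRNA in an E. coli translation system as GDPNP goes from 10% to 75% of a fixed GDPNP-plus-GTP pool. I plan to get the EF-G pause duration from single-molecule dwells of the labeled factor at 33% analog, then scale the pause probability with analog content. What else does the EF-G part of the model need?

It needs a pause duration for each mixture. EF-G stalls on E. coli ribosomes can become severalfold longer as the analog's share increases, so scaling only their probability could badly underpredict queuing at 75%.

Collect dwells at 10%, 33%, 50% and 75%, plus GTP alone, with constant total nucleotide and illumination. Verify that bleaching is much slower than the stalls, and censor truncated events. If you can see steps, time release from the step and exclude stepless visits, which would dilute your pause probability.

Fit two exponentials by maximum likelihood to get the stall fraction f and lifetime τ at each mixture. The mean added delay per step is roughly f × (τ − τ₀), where τ₀ is the normal release time. Expect τ to be poorly determined at 10%.

Before running the simulation, fix normal release from the control and compare shared and separate lifetimes at 33% and 75%. Use one τ over that range only if it fits well. Otherwise, give the model both f and τ for each pair of concentrations.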